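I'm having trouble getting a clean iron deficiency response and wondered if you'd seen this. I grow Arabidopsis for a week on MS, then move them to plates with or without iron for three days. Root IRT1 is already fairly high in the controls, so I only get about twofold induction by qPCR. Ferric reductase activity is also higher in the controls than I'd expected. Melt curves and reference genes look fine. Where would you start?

I'd start with the control plates, because high IRT1 and high reductase activity together suggest those plants really are short of iron. These are the causes I'd consider, likeliest first:

- The control medium may supply too little available iron. Light degrades Fe-EDTA, and iron precipitates more readily as pH rises. Add 50 to 100 µM Fe-EDTA from a fresh, foil-wrapped stock, buffer with 0.5 g/L MES at pH 5.7, and store plates in the dark.
- The seedlings may already be deficient at transfer. Old MS plates or crowded sowing can do this, so use fresh plates and space seeds about 5 mm apart.
- Your deficient plates may contain enough iron to blunt induction. Agar is the usual source, although this wouldn't explain the high controls. Adding 300 µM ferrozine after autoclaving makes that trace iron unavailable.

To separate these in one experiment, sample roots on transfer day, then move the rest onto your current control plates, fresh plates with 100 µM Fe-EDTA, and iron-free plates with and without ferrozine. High activity at transfer points to the first week, a lower baseline on fresh iron implicates your control medium, and stronger induction with ferrozine indicates contamination. The reductase assay gives you a same-day readout, so freeze roots and save qPCR for the informative conditions.

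Harvest everything at the same time of day, a few hours after lights on, because IRT1 and FRO2 follow a daily rhythm. Lift seedlings gently under the cotyledons, and include a reductase blank without roots, keeping all reactions dark. With a good baseline, I'd expect roughly tenfold or greater IRT1 induction and a severalfold rise in reductase activity at three days.

If the controls stay high and you use premixed MS, ask the supplier whether it contains citrate, a chelator that isn't in the standard formula and can lower seedling iron. That may not be enough to raise IRT1, so check by growing controls on MS made from individual salts alongside your premix. Otherwise, try shielding the roots from light or switch to hydroponics, where you can renew the iron every two or three days.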